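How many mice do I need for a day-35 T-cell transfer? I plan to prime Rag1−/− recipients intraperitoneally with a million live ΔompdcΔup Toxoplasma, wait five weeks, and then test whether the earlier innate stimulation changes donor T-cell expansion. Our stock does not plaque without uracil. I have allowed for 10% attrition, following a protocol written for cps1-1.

Expect no recipients to reach day 35. This strain can expand about tenfold without reverting and kill Rag1−/− mice within three weeks. It starts dividing near 1 µM uracil, whereas cps1-1 needs roughly thirty times more, a difference uracil-free plaque assays miss.

Before calculating numbers, wash both strains, titrate uracil (zero, then twofold from 0.25 to 512 µM), and count parasites per vacuole at 32 hours. Choose the strain needing more. Rescue by host uracil remains unproven, so estimate attrition from a five-week pilot with wild-type controls and humane endpoints.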